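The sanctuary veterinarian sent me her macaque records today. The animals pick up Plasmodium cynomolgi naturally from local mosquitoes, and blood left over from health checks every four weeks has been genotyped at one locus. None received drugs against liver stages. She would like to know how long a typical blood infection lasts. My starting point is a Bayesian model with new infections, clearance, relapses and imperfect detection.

Before trusting a posterior, I need to know whether this design could recognize a long infection at all. Cynomolgi relapses as vivax does, and a relapse can bear the allele already seen. With vivax, this sort of model tends to divide sustained infections into brief episodes, making both the episodes and the time to relapse too short. I should therefore expect my error to be mainly downward. I am borrowing that expectation from another parasite and one model family, so it needs testing.

I will generate artificial records on her schedule across a range of mean durations, distribution shapes, detection probabilities and relapse rates, with some means several times the fitted one. Then I will refit each without touching the priors and plot the estimates against the inputs. Every input that produces something like our real estimate stays on the table.

If long infections come back long, I can give her the estimate as it stands. Otherwise I will tell her that detectable infections probably last at least this long on average, and possibly far beyond the upper credible limit.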